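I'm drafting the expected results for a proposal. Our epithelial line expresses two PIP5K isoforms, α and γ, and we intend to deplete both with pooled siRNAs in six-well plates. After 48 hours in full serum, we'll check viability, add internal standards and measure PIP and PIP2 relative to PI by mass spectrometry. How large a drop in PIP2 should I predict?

Your prediction concerns a quotient, so it depends on two quantities. Division corrects fairly only when the divisor tracks the nuisance you want removed. In luciferase screens for protein interactions, dividing by expression can bury real partners, because the divisor climbs faster than the background it is meant to cancel.

Here PI is meant to track cell input, but combined PIP5K knockdown can lower PI with viability intact. If it does so in your line, expect the ratio to understate any PIP2 loss, perhaps to the point of looking precisely flat, while PIP/PI may rise with no extra PIP. The size of the PI decrease is unknown, so I wouldn't promise a number.

Write that you will test PI before interpreting a flat ratio as compensation, comparing PI over its internal standard in identically seeded wells, with cell counts. Keep the ratio only if the confidence interval excludes a shift that would change your conclusion. Protein or other phospholipids may be too noisy to replace it, so allow for an undetermined result, and budget for a 30-minute pan-PIP5K inhibitor titration with its own PI check.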